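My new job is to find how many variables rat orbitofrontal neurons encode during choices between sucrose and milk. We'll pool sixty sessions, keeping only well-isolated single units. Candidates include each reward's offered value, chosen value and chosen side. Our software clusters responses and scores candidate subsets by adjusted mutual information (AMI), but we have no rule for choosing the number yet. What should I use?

The obvious worry is electrodes mixing neighbouring neurons, but keeping only well-isolated units deals with that.

There's a later stage, though, where I'd treat a group as one entity. If distinct units can lie together undetected, I get fewer of them, each apparently accounting for more. Yeast that fail to separate after budding do this in a cytometer, where a whole bunch is logged as one bright cell.

For me the bunch would be a cluster containing responses to two correlated values. Sixty sessions of changing appetite could widen the clusters until they overlap. I might then report that rats use a simpler code than they do.

In pooled macaque data, the AMI maximum tends to undercount, probably for these reasons. For rats that's only a suspicion, and I can't borrow a correction factor. I'll therefore keep "how many" apart from "which". Regression will supply the number, with variables added while each explains at least another 5% of responses, and AMI will supply the best subset at each size. To test the suspicion, I'll simulate known variables with our correlations, noise and session variability. If the peak undercounts here, it should return fewer than I put in.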